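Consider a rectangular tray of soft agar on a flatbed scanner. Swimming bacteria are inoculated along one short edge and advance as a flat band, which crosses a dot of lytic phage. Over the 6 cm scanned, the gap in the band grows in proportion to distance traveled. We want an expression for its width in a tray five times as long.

Start with what moves the band. Cells consume attractant a and climb the resulting gradient with drift

v = χ∇ln[(1+a/a₋)/(1+a/a₊)],

where χ is responsiveness and a₋ < a₊ are the sensing limits. Along the sideways coordinate y, this gives

vᵧ = χ[1/(a+a₋) − 1/(a+a₊)] ∂a/∂y.

The bracket is positive. Lysis removes consumers, so a is higher inside the gap and both flanks drift inward. As rough bookkeeping, gap width w obeys

dw/dt ≈ 2(k − u),

where k is the sideways advance of killing and u is the inward advance of each flank. Linear extrapolation assumes that k − u stays constant. However, u grows as the flanks turn, so they can rejoin, confining a narrow infection that travels with the band.

Width must therefore be computed from coupled cell, phage and resource equations. Keep attractant separate from nutrient, and use about 1/CV² sequential infection stages, with CV the latent period's coefficient of variation. Merged resources or exponential latency can falsely preserve the wedge. Check the prediction in the long tray, looking for constant width and equal infection and band speeds.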